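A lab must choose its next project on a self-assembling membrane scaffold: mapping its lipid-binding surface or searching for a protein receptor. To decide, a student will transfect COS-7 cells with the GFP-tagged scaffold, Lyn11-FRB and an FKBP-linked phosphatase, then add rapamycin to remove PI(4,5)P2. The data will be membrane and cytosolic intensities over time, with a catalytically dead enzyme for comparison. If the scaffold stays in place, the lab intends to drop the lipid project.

**1. Would matching flat traces for the active and dead enzymes justify dropping the lipid project?**

They would not be enough. Lyn11-FRB itself reduces the membrane localization of at least one oligomerizing, lipid-binding protein in COS-7 cells, and the student needs to find out whether this scaffold is also affected. The planned analysis cannot tell her. Both groups carry the anchor, and scaling each cell to its starting signal turns even a reduced baseline into 100%.

**2. What should she measure first?**

She should image the scaffold with and without the anchor, before any rapamycin, at matched expression, total DNA and time after transfection. Lipid reporters belong in separate wells because they can lower localization too.

For each cell, she calculates L = 100 × M/(M + C) from the mean membrane intensity M and mean cytosolic intensity C, then compares the groups without normalizing. Free EGFP supplies the score of a fully cytosolic protein. Complete release would leave a normalized signal of about 100 × L(EGFP)/L(baseline), so a low baseline shrinks the largest possible drop.

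**3. How should that comparison guide the choice of project?**

If L is unchanged and well above the EGFP score, a flat trace shows retention over minutes, provided rapamycin releases a PI(4,5)P2 reporter. The lipid could still be needed for recruitment or assembly.

If the anchor lowers L, a flat trace is inconclusive. Less anchor or another tether is worth trying, though neither is a proven fix, and she would have to confirm both a recovered baseline and reporter release.

To check a negative, she omits the anchor and co-expresses constitutively active 5-phosphatase IV for 14 hours, alongside inactive-enzyme and scaffold-only groups. A PI(4,5)P2 reporter should leave the membrane while a phosphatidylserine reporter stays. Loss of scaffold specific to the active enzyme supports direct or indirect lipid dependence. The lab should keep the lipid project open until this result is in.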